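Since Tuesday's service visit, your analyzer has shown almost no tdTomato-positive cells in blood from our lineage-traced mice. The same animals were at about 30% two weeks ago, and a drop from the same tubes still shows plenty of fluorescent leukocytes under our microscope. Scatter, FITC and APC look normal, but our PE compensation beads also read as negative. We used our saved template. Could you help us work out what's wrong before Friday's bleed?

The likeliest fault is in our 561 nm laser path. On analyzers with that laser, it excites both tdTomato and PE, while scatter and FITC use the blue laser and APC uses the red. Your negative PE beads and fluorescent cells under the microscope point to the instrument, so there is no reason to suspect the mice.

The laser may have been left disabled or shuttered after the service, or its time delay may now be wrong, so the signal falls outside the collection window. A misplaced filter or dichroic is next, followed by misalignment or a changed configuration that leaves your template reading the wrong detector.

We can separate these in about half an hour. We'll confirm that the laser is on, run the QC beads to check alignment and reset the delay, and then run rainbow beads and your PE beads in a fresh experiment. If every 561 nm channel is blank or weak, the problem is laser output, timing or alignment. If only PE is affected, we'll check its detector connection, dichroic and bandpass filter, usually around 582/15 or 586/15. If the fresh experiment works, your template needs rebuilding under the current configuration. A laser that won't fire or needs realigning means calling the engineer back, so we should test today if possible.

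Please bring the PE beads, blood from a positive and a negative mouse if available, and an FCS file from two weeks ago so we can compare settings. After the fix, rerun compensation and confirm that the positive sample is back near 30%.

If it isn't working by Thursday, book another analyzer or a sorter. The 488 nm laser with a filter around 585/42 also usually resolves bright tdTomato, although it needs fresh FITC compensation. Failing that, move the bleed, or keep EDTA blood dark at 4°C and run it within a day. Treat any tdTomato or PE results collected since Tuesday as unreliable.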